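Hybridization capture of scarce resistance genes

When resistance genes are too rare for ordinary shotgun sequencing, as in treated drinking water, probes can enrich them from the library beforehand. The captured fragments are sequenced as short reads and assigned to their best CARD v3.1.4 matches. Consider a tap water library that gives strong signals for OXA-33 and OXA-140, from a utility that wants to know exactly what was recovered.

Enrichment supplies more reads, but extra depth cannot separate references that are identical where they overlap. These two entries are both partial versions of OXA-4, so best-match assignment can report one captured gene twice. Trace each entry to its full-length counterpart by aligning it against the whole family, and pool the reads under that candidate. Picking the best-known member, OXA-1, would discard this evidence. Confirm by assembling the captured reads and comparing the entire gene with complete references. If the assembly is incomplete, report the family, with OXA-4 as the probable allele.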